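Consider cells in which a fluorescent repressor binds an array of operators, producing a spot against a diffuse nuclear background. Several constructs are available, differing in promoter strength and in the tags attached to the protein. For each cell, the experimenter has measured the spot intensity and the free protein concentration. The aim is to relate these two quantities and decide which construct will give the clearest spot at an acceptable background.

An occupied site empties when its protein either dissociates or is degraded in place. Let θ be the occupied fraction, C the free concentration, and kon, koff and kdeg the rate constants for association, dissociation and degradation of bound protein. For independent sites,

dθ/dt = kon C(1 − θ) − (koff + kdeg)θ.

At steady state,

θ = C/(C + Kd,app), where Kd,app = (koff + kdeg)/kon.

The usual equilibrium prediction omits kdeg. Well below saturation, θ is approximately C/Kd,app, so at equal background a degraded protein gives a spot dimmer by the factor 1 + kdeg/koff. The difference fades at saturation or when dissociation is much faster than degradation.

A weak promoter lowers only C, whereas a degron lowers C and also raises Kd,app. Therefore, express stable protein from a weak promoter. Plot spot intensity against C separately for each variant, and choose the lowest expression near the plateau.

Support for this model is qualitative, and a degron may also hinder binding directly. Measure the brightness ratio at matched background instead of predicting it from half-life.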